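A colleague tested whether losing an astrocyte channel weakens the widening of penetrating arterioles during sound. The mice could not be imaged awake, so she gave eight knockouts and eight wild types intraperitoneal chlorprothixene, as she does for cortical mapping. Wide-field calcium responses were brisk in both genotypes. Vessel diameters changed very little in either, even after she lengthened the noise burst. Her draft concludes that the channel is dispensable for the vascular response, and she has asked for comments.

The conclusion is unsupported, because the wild types barely responded and left no room for a deficit. Chlorprothixene can all but eliminate arteriolar dilation, possibly by blocking smooth muscle alpha-1 receptors. It largely spares wide-field calcium activity, so those signals offer no reassurance, and longer sounds do not restore the response.

She should repeat the experiment with a brief induction followed by about 1% isoflurane in both genotypes, with no chlorprothixene beforehand. She can expect a later response of undiminished or greater size. Going beyond about 1.5% reportedly weakens it, probably because the vessels are already wide.

After diameters settle, she should record comparable widths and depths during 2-second, 80 dB white noise. Pilot traces under isoflurane should determine where to seek the peak and how far apart to space trials. The measure is 100 × (peak diameter − resting diameter) / resting diameter from averaged trials, accompanied by baseline, onset and peak time.

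The sedative evidence is thin and other groups' findings differ, so she should first establish that wild-type responses stand well clear of no-sound recordings.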